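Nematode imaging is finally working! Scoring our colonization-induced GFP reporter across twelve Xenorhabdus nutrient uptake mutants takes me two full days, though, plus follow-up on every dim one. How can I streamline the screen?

I'd switch to a plate-based first pass with automated scoring, and save careful imaging for repeatable hits. Put roughly 50 to 100 washed, age-matched infective juveniles per well in a glass-bottom 96-well plate, immobilize them as you do now, and tile at 10x with fixed exposure. Three independent preparations of each mutant, wild type and a no-GFP control take just 42 wells.

The biggest saving in follow-up is likely to come from adding constitutive mCherry, if your strains lack a second color. Uptake mutants may colonize poorly, so a dim worm could mean either fewer bacteria or less induction. Have Fiji or CellProfiler find the receptacle signal in red, then report the fraction colonized, red area and background-subtracted GFP/mCherry ratio. Little red with a normal ratio suggests a colonization defect, while normal red with a low ratio points to reduced induction. Check the pipeline against a set you've already scored, since gut autofluorescence can fool it.

If retagging is too much work, surface-sterilize, homogenize and plate a counted batch of worms alongside imaging, then compare mean GFP with CFU per worm. Without a motorized stage, photograph a few fields per well and score them in one batch.

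Set your cutoff from wild-type variation beforehand, and follow up only mutants that fall below it in at least two preparations.

A starved mutant may be unable to induce anything, yet stay red with old mCherry. Before pursuing specific regulation in a hit, switch on an unrelated reporter (anhydrotetracycline-inducible, say) in worms, early in colonization and at your scoring time. If wild type responds both times but the viable mutant only early, suspect a general shutdown.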